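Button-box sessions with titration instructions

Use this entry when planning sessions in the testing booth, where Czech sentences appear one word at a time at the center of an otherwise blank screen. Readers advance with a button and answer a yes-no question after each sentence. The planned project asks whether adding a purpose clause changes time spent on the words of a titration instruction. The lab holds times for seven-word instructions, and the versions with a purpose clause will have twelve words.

Do not take the stored short instructions as your baseline. In online Czech reading, with words uncovered across a masked sentence and answers typed, groups given lengthened sentences spend about a quarter less time on unchanged words. Whether this extends to a booth, yes-no questions or a display that hides length is an open question. If it does, the purpose clause would get credit for an unrelated gap. Hiding length is no guarantee, since seeing the mask is only one possible cause.

1. Match total length if doing so costs nothing and preserves your question, and run the conditions together. Count material after the measured words too, so that whole sentences match. Otherwise, continue with the pilot below.
2. Prepare short and neutrally lengthened instructions without purpose clauses, so that the pilot tests length alone. Decide beforehand how large a difference would matter.
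3. Randomize readers between versions during one period. Keep trial counts, fillers and question types identical. This matters most, because it separates length from cohort and setup.
4. Analyze shared words, omitting any that end either version or directly follow an insertion. Those positions can have timing effects of their own.
5. Do not subtract each reader's baseline speed. Each person sees one length, so you would remove the difference being tested.
6. Fit log(reading time) ~ length * trial + (1 | participant) + (1 | item), with supported random slopes. Standardize trial number and code short as −0.5 and long as +0.5, so that the length coefficient b describes the average trial.
7. Apply 100 × (exp(b) − 1) to the estimate and its confidence limits. Judge the whole interval, because a small pilot rarely excludes a meaningful gap even when its result is nonsignificant.
8. If the interval rules out a difference that matters, keep the design and run both conditions concurrently. If it shows a gap or is too wide, first try twelve-word control instructions, tested alongside those with purpose clauses.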